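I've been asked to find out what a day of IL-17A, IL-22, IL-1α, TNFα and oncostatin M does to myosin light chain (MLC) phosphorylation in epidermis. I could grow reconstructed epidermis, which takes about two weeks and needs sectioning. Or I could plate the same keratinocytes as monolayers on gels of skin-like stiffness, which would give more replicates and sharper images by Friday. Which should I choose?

The quicker option copies the tissue's softness but leaves out its layers. That matters whenever the thing being measured lives partly in the omitted structures, because the simplified version can then give a precise answer about something else.

In epidermis, diphosphorylated MLC lines the borders of differentiated cells above the basal layer. A gel gives me cells tugging on matrix instead. Inflammation weakens junctions and impairs differentiation, though neither is proven to explain the mismatch. Extra replicates would only make me more confident of the wrong direction.

At 24 hours, these cytokines send phospho-MLC up in monolayers, even on soft gels, and down in stratified epidermis. I can't validate the shortcut with junction damage or nuclear YAP, because the two models share those anyway. I'll grow the tissue, use 10 ng/mL of each cytokine, and stain phospho-Ser19 and phospho-Thr18/Ser19 MLC. I'll compare each layer with untreated tissue after subtracting background, and keep a few monolayers, along with an IL-8 assay, to show that the cocktail works.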